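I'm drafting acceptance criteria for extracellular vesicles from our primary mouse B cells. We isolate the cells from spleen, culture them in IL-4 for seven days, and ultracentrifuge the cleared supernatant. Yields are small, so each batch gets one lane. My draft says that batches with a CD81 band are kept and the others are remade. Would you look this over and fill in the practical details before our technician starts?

That rule would label vesicle-containing batches as failures, and remaking them would probably give the same blank lanes. Vesicles from IL-4-only cultures do not consistently give a CD81 band, even though the cells express the protein. A strong band is expected when LPS is included. Switching to CD63 won't help, because that becomes strong with LPS plus IL-4. Write CD9 into the criteria instead.

Have your technician proceed as follows.

1. Trial the CD9 antibody on one batch, since the basis for this choice is narrow.
2. Run about 10 µg in non-reducing SDS buffer, with lanes for lysate and for cell-free medium taken through the same spins. The latter reveals serum-derived CD9.
3. Confirm loading by Ponceau, divide the membrane at about 50 kDa, and stain the bottom for CD9 and the top for calnexin.
4. Keep batches with distinct CD9 over the medium background and no calnexin, as long as the lysate is calnexin-positive.
5. Before failing a CD9-negative batch, verify detection with a positive sample.

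State explicitly that absent CD81 or CD63 never fails these batches.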